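Raise the calcium in a binding assay from 5 to 30 millimolar, and an oxidised yeast polysaccharide gives a stronger signal with a human immune protein. The natural polysaccharide's signal does not budge. The reason is uncertain, but the standard buffer exaggerates the gap between them.

Vaccines offer another example. Injected into mouse muscle, a protein formulation can look inert beside an mRNA one, although it works in the abdomen, possibly because its structure survives better there. Treating competitors identically can hand one a home advantage.

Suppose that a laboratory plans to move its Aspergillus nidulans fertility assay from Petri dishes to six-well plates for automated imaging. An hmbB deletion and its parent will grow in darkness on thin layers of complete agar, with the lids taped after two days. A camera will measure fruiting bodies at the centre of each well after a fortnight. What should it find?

Two different strains are again competing on one ground. Air supply takes the place of calcium or injection route, and the parent, which fruits sealed or unsealed, is at home. The camera will probably show a thriving parent beside a mutant seemingly incapable of building a full-sized fruiting body.

Yet in 9 cm dishes it can build them. Taped or ordinary unsealed plates yield nearly empty miniatures, whereas unsealed plates holding 40–45 mL of agar yield a few normal-sized bodies at the colony's rim. Apparently some oxygen restriction helps and more hinders.

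Whether deep agar works in wells needs checking. The laboratory should try several depths, taped and untaped, beside those deep dishes, and photograph the colony edges. It should also allow four to six weeks for spores to accumulate, testing viability along the way, because that dwindles to nothing by the sixth.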